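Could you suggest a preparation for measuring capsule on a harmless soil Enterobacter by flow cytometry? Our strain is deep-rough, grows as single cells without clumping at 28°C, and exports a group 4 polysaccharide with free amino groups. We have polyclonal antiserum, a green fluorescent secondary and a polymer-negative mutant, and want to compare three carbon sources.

Aggregation is the usual concern with rough strains, but your cells grow singly. The harder choice is whether to allow a treatment that reacts with your target. People tend to refuse, yet enough of an abundant target often survives, and refusal can cost information. Fluorescent lactate sensors, supposedly usable only in living tissue, still reveal relative differences in briefly fixed fly brains.

For you, the temptation is to keep aldehyde away from those amino groups. However, a similar deep-rough capsule stains poorly and variably live, and strongly after fixation. Handling probably strips it unless it is cross-linked. If yours behaves likewise, live readings will run low and could misrank your carbon sources. That is a suspicion, since the evidence covers one polymer.

Try dilute formalin before any washing or staining. Spin once, gently, and agitate 2 × 10^7 cells/mL overnight at room temperature in PBS with 0.5% formalin, without Tris, glycine or BSA. Wash, then add antibodies. Run live portions of several cultures alongside, including your negative mutant and an unrelated serum in both arms. Adopt fixation if specific staining is brighter and more reproducible with clean controls, and shorten it if staining falls.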